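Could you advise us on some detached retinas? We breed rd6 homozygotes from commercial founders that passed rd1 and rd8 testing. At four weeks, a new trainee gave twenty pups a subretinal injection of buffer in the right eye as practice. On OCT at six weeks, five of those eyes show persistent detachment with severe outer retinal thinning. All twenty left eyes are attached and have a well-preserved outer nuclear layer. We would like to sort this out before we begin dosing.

Most people would first review the injection technique, and that is right here. When some purchased rd6 mice lose the outer nuclear layer in both eyes by six weeks, you should sequence *Pde6b* exon 13 for rd10, which rd1 testing misses. However, inherited rd10 would damage both retinas, and every uninjected eye in your group is preserved. This points to procedural injury. Check needle depth, volume and injection speed under supervision, scan immediately after injection and again a week later, and set exclusion criteria for persistent detachment before dosing.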